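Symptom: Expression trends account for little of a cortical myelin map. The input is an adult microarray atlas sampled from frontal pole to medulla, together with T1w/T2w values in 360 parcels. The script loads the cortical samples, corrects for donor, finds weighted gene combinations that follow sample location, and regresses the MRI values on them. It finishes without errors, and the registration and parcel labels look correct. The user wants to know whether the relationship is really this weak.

Possible cause: The cortical filter runs too early. Expression differs only modestly across cortex, leaving little contrast from which to learn gene weights. Other structures may look likely to overwhelm the model, but when the model targets position, their differences can help define directions that also cross cortex.

Fix: Reload every structure and redo the donor correction on them together. Do not center structures separately, as that removes the useful contrast. Run partial least squares with expression predicting standardized (|x|, y, z), and let cross-validation set the number of components, usually about three. Move the cortical filter to just before surface interpolation. Average the interpolated scores in the same 360 parcels and enter them together in the myelin regression.

Verification: Bootstrap the change in R² between whole-brain and cortex-only fits, and use spin tests and a coordinates-only baseline. Improvement is not guaranteed, since it has little independent confirmation and may partly reflect sample count. Subsampling the whole brain to the cortical count helps separate those explanations.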